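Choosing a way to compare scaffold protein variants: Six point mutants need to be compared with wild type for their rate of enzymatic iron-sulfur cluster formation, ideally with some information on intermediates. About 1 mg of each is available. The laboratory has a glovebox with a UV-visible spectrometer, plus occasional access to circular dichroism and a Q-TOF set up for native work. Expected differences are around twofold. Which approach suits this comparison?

I would use anaerobic UV-visible kinetics for all seven proteins, then take wild type and the one or two most interesting mutants to native MS. Absorbance can resolve twofold differences with replication, whereas MS intensities depend too much on ionization and spray conditions for easy rate comparisons.

For a scaffold of about 15 kDa, 1 mg gives roughly a dozen 100 µL reactions at 50 µM. Start with 0.5 to 1 µM desulfurase, 100 to 200 µM ferrous ammonium sulfate and 2 mM DTT in HEPES or Tris at pH 7.5 to 8, and initiate with 0.5 mM cysteine. Hold the temperature at 25 °C and follow 456 nm for a [2Fe-2S] product, collecting full spectra if possible. Optimize on wild type first, checking that the rate responds to scaffold concentration, since a limiting desulfurase can hide real differences.

Run triplicates with a wild type in every session, and compare initial slopes, lags and final amplitudes separately. Include a blank without scaffold, because iron sulfide and iron-DTT species absorb in the same region. It also pays to check zinc content and strip all the proteins identically with EDTA followed by desalting, as variable zinc occupancy can easily mimic a twofold mutational effect.

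Use your CD time to confirm the endpoint products, since visible CD reports protein-bound [2Fe-2S] with little interference from iron sulfide colloids. If the blank rivals your signal, make CD near 430 nm the main kinetic readout, using a sealed cuvette and accepting that it takes more protein.

For intermediates, reserve about 200 µg of each protein. Run the reaction in anaerobic 200 mM ammonium formate at pH 8.0, since the usual ammonium acetate inhibits assembly by bacterial IscS and IscU (for other systems, assay both). Formate also slows it somewhat, so check by absorbance that the variants keep their rank order, then spray a few time points at 5 to 10 µM. Look for additions of about 32 Da for sulfur, 54 Da for iron and 174 Da for [2Fe-2S]. A species that accumulates in a slow mutant points to the impaired step.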